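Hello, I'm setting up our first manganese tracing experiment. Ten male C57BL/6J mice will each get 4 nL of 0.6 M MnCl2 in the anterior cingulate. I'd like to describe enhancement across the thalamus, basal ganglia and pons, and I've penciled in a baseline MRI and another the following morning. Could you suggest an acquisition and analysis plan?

Different regions brighten on different timetables after this injection. The thalamic reticular nucleus and locus coeruleus light up by 6 h and have dimmed by 24 h, when the pallidum is brighter than before. Your morning scan would undersell those first two.

Why they dim isn't settled. Be cautious about calling early signal near the fourth ventricle a projection, since manganese might arrive there through cerebrospinal fluid.

In aligned, normalized images, compare each region at 6 h and 24 h, relative to its 30 min value. Book four sessions: baseline, 30 min, 6 h and 24 h.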